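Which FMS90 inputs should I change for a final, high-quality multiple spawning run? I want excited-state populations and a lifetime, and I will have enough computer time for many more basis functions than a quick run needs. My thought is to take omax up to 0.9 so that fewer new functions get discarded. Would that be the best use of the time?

No, because raising omax also discards functions. Children must overlap their parent by more than omax at spawning, yet overlap existing functions by less than omax after back-propagation. In a two-dimensional butatriene cation model, 0.9 loses useful spawns through the first rule and 0.1 through the second, and both slow the decay. For full-dimensional molecules that effect isn't established, but the extremes are easily avoided. Use about 0.4–0.6, starting at 0.6. Keep poptospawn at or below 0.01, and spend your time lowering the coupling threshold csthresh until the populations settle.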